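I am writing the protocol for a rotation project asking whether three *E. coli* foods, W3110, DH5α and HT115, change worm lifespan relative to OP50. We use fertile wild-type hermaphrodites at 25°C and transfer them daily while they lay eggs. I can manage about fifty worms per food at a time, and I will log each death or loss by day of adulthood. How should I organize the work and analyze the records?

The most important decision is to name the generalized Wilcoxon test as primary before collecting data. At this temperature, foods mostly change mortality before about adult day 10, after which survival curves tend to meet or cross. The customary logrank test lets late deaths wash out that difference and can miss a gain of around 15% in mean lifespan.

1. Keep worms on each food for at least two generations. Run all four foods side by side, ideally in five or more independent trials, and record lost worms as censored.

2. Compare each food with OP50 using R's survival package:

   `survdiff(Surv(day, dead) ~ food + strata(trial), data = pair, rho = 1)`

   The underlying statistic is Z = Σw(O−E)/√(Σw²V), where O−E is one group's observed minus expected deaths at each death time and V is its variance. Here w is pooled survival, so early deaths count most.

3. Correct for the three comparisons, for example with Holm's method.

4. Report logrank too, using `rho = 0`, which sets w to 1. It is better for proportional or late effects, which some diets produce, but never pick whichever p-value is smaller.

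5. Give each difference in Kaplan-Meier mean lifespan with its confidence interval, plus each group's age at 75% mortality. Neither a single hazard ratio nor a logrank p-value limits how large the lifespan difference could be.

6. Calculate daily mortality as −ln(1 − deaths/number at risk), average across trials, and plot it against age on a log scale. Parallel lines indicate proportional hazards. A gap that opens early and closes later, trial after trial, supports an early effect.

7. Describe a confirmed early benefit as reduced early mortality, since it does not establish slower aging.

The evidence for this timing comes from one laboratory. If you change temperature, sterilize the worms or begin the diets in adulthood, check the timing in a pilot first.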